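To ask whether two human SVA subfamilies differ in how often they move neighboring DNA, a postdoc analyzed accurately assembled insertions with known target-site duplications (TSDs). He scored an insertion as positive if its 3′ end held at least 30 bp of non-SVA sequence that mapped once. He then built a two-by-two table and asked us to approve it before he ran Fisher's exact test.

The table needs rebuilding before any test, because both filters remove real transductions and may do so unequally. One subfamily could have sources that pass on little more than their own TSD, as few as about 9 bp. The other could have more transduced copies in the reference, causing multiple alignments. Either could create or conceal a difference.

He should recover extra sequence of any length inside the downstream TSD, excluding poly(A) and lone substitutions. Insertions with short extras should be aligned against plausible parents plus flanks. A positive requires the extra bases to match right after the parent's tail, TSD first. Unmatched extras belong in an unresolved category.

Where a longer segment aligns repeatedly, he should discount hits followed by poly(A) or bracketed with an SVA by one TSD pair. A clear origin among the rest, usually shared with chimpanzee, makes the insertion positive.

Expected chance matches are roughly N/4^k for N parents and k bases. This is optimistic for A-rich sequence, so unrelated SVA flanks should guide his shortest accepted match. He can then compare subfamilies with and without short calls.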